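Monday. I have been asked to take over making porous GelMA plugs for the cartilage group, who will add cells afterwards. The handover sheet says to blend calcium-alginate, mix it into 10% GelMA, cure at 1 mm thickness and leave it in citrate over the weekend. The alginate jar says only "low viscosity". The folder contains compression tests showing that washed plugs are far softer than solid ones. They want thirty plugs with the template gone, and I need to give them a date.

What would tell me it is gone? The compression tests cannot, since a partly leached plug is soft too. Citrate only deals with calcium. This jar could easily be 170 kDa, and chains that long may sit in the plugs all weekend, presumably unable to thread through the GelMA.

So my first job is getting them down to roughly 16 kDa. I will keep a 20 mg/mL solution covered and stirring at 80 °C until Thursday, a full three days. Then I will dialyze against water and freeze-dry a small batch. I need 3.5 kDa tubing, because our 12–14 kDa roll could let the product escape.

After casting, the plugs get 48 hours at 37 °C in PBS with 55 mM citrate, followed by rinses.

Other groups have had uneven results, so I want to see it work here. I will tag heated and unheated alginate with fluorescein and image plug centers on either side of the wash, remembering that traces could go unseen. I will quote about three weeks, subject to those images.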